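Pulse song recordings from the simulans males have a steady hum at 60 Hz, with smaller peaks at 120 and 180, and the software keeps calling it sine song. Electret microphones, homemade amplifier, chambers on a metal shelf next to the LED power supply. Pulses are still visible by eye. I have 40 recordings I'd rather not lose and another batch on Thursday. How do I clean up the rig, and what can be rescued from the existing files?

That's mains hum and its harmonics, most likely from the LED supply or a ground loop. Your pulse timing should be recoverable, but sine song is less certain because it can lie close to the 180 Hz harmonic.

Before Thursday, record an empty chamber and watch the spectrum while changing one thing at a time.

- Unplug the LED supply at the wall. If the hum drops, move it a meter or two away and off the shelf, or run the lights from a battery.
- Run the amplifier on batteries and unplug the laptop charger. If that helps, keep them that way and ground the signal chain at one point, without removing any protective earth.
- If moving or touching cables changes the hum, use short shielded microphone leads and put the amplifier in a metal box connected to circuit ground. Ground the shelf too.
- Lift the chambers off the shelf. If the hum falls, transformer vibration may be reaching them, so use a heavy plate on foam on another table.

For the 40 recordings, work on copies.

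- Apply zero-phase notches about 2 Hz wide at 60, 120 and 180 Hz, plus any higher harmonics you see. Check for ringing around pulses. If it's troublesome, fit the hum sinusoids over short song-free stretches and subtract them from the neighboring song.
- Rerun detection and compare it with hand annotation in about five files. Interpulse intervals should hold up unless the amplifier clipped, but treat pulse shape and carrier frequency more cautiously.
- Inspect sine calls on the unfiltered spectrogram. Real sine comes in bouts and wanders in frequency, whereas hum is a flat line. Notching removes real song at 180 Hz too, so if they overlap, report only pulse measures from this batch.

On Thursday, start with a minute of empty-chamber audio and confirm that the software finds no song in it. If you pool batches, filter both identically.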